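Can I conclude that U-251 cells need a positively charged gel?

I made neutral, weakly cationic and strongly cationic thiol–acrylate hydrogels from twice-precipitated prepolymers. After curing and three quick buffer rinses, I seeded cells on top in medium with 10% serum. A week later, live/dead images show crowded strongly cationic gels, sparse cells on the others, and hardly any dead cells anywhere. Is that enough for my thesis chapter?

This pattern can arise when freshly cured gels retain something that hinders attachment, probably free polymer or solvent, and strong charge compensates for it. Precipitating the prepolymers cannot remove what curing leaves behind. Scarce dead cells are no reassurance, because unattached cells wash away.

For now, claim a charge effect only for gels as prepared. To go further, follow these steps.

1. Divide each formulation into rinsed, ethanol-only and dialyzed sets, timed for simultaneous seeding.
2. Dialyze the last set against excess water for several days, replacing it daily.
3. Put the dialyzed and ethanol-only sets in 70% ethanol for an hour. Give all discs three sterile PBS washes and an hour in medium at 37°C.
4. Seed with plastic controls, and count after a few hours, three days and seven days.
5. Divide cationic by neutral density within each treatment, and test the charge-by-treatment interaction by two-way ANOVA on biological replicates.

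A ratio above ten can drop to about one. If neutral recovery drives that drop, your cells do not need charge. The supporting evidence is narrow, and the suspected residue remains unidentified.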